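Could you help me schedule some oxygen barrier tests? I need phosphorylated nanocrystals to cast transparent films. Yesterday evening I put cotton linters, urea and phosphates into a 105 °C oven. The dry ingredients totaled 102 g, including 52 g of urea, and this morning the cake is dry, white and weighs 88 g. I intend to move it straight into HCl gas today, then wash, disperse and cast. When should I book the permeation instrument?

Book it at least two days later than today's hydrolysis would suggest. Your cake should approach 102 − 52 = 50 g, plus a little retained ammonia, so much urea residue remains. Undercured, unwashed cellulose turns permanently black almost immediately in room-temperature HCl gas, however white it starts, which would ruin your films.

Continue ventilated heating at 105 °C, weighing periodically, until even the slow final loss nearly stops. Expect two to three days altogether. Because no safe residue level is known, gas a small piece first, and extend the cure if it blackens.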